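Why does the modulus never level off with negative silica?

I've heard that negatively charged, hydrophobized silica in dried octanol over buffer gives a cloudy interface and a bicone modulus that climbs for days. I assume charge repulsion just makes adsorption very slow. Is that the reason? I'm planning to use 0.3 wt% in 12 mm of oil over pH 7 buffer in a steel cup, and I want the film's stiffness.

You heard correctly about the behavior. Clouding takes around a day, and the modulus has not stopped climbing a day later. It is also established that these particles settle and that water in the octanol encourages this.

The likeliest explanation for the climb is that your dry oil gets wet and particles gather just above the interface, within reach of the bicone. That link hasn't been proved, and slow adsorption or gelation may contribute. The curve won't separate these once deposition starts, so running longer won't give you a film stiffness.

Instead, put 12 mm of your dispersion in steel cups under three conditions: dry, buffer-saturated, and dry over buffer. Throughout your intended run time, inspect for haze and deposit and measure the silica left in the supernatant. Choose the oil that lasts best and schedule the amplitude sweep before its first change.

Also run pendant drops alongside a particle-free blank and a positive silica control at neutral pH. Expect little change in the first half hour, so watch for longer. If you find independent evidence of adsorption, report the early modulus as the film's. If you don't, report it as an apparent modulus with no film claim.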